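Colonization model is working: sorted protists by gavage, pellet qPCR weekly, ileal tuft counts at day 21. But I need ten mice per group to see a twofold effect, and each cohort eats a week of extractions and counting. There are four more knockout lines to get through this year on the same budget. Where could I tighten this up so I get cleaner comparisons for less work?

I'd cut the weekly pellet qPCR first. Screen before gavage, then measure load once at day 21 in cecal contents, by qPCR or a fresh hemocytometer count. Cecal load tends to track the ileal tuft response better than pellets, which can stay unchanged when it falls. Freeze interim pellets and extract them only to check for failed or lost colonization.

Next, reduce the variance, since needing ten mice for a twofold effect suggests considerable noise. Use sex-matched littermates with genotypes mixed within cages, give each cohort one inoculum, and analyze log counts with cage as a block. Cutting the standard deviation by a quarter would bring ten mice down to about six. Your existing data will show whether cage, batch or counting contributes most. If cecal load predicts your counts, add it as a covariate, but report the unadjusted comparison too, since a knockout could itself change load.

For histology, Swiss roll the same last 8 cm of ileum, stain in one batch, and count DCLK1-positive cells per epithelial area automatically in QuPath. Validate this on slides you've already scored. If scanning is expensive, Dclk1 and Trpm5 qPCR can serve as the screen, provided it tracks your counts, with blocks banked for confirming hits.

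Keep uncolonized groups to three or four per genotype unless baseline differences are the question. Running two lines against shared wild types saves more mice, but only if background and microbiota match, so confirm hits with littermates.

I'd keep the sorting and day 21 endpoint. Try the changes on one line, then recalculate group size before shrinking the other three.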